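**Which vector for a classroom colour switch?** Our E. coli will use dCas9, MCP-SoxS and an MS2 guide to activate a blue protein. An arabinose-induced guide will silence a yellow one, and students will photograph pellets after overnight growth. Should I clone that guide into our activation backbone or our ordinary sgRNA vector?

**Best answer:** Both guides need one partner, and unequal rivals can divide a limited partner very unevenly. On test strips using the same antibody twice, excess labelled antibody probably covers the sites needed for capture, fading the line. Here the ordinary guide could occupy dCas9, leaving pale pellets where students expect blue.

Plain sgRNA appears to displace MS2 guides even when it has no target, so use the activation backbone for both. Place the silencing guide downstream of yellow's promoter, where recruiting SoxS doesn't prevent repression. Experience varies among labs, so before class try neither guide, each alone and both. Also induce a targetless guide, which should leave blue undiminished. If blue fades, use less arabinose and confirm that yellow stays off.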